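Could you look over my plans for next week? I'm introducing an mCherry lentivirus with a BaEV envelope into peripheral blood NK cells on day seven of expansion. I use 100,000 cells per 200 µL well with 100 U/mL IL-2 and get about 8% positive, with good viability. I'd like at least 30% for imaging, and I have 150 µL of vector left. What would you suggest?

Your target looks plausible at your present dose if you bring the medium to about 3 cP with methylcellulose. Gains of five- to eightfold are a reasonable expectation, with no obvious toxicity. Chasing that with more vector would quickly drain your tube. Skip commercial enhancers too, as they are weaker and won't improve on thickening. Do keep BaEV, because the effect apparently relies on receptors that your cells express.

Make a 3% stock of approximately 56 kDa polymer in basal medium and measure 0.1–0.8% dilutions on a viscometer at 37°C. Find the 3 cP concentration from a plot of log viscosity. Replace enough of your usual medium with stock to reach that concentration in the complete 200 µL. Going thicker is counterproductive. Leave the cells for 24 hours, then wash with warm medium.

This hasn't been tested widely, so run your current recipe beside 2, 3 and 4 cP using the same donor, and try smaller doses too. Score viability and live mCherry-positive cells nine days later, after passively delivered fluorescence fades, and check that they still kill.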